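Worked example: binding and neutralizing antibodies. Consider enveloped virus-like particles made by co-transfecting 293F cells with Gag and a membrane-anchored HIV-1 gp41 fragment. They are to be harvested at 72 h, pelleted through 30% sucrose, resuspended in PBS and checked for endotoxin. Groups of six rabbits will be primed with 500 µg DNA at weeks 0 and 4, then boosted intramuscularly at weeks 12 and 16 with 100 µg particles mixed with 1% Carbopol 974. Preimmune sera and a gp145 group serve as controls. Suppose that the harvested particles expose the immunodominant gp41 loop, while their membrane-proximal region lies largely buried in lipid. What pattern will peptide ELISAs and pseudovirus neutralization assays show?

A rabbit B cell responds to whatever its receptor can reach. After DNA priming, it meets particles offering a protruding, immunodominant loop, while the membrane-proximal region lies mostly in lipid. Loop-specific cells capture antigen readily, win T-cell help and expand again at each boost. Membrane-proximal specificities are rare and get little stimulation.

The particle, meanwhile, sits in Carbopol before injection and then for hours or longer in muscle. Could it lose its envelope or its gp41? Carbopol is a cross-linked polyacid with little detergent character, and when neutralized as usual it is unlikely to extract a transmembrane anchor. Some particles may aggregate or rupture, but their fragments would still hold gp41 in lipid. Changing the outcome would require extensive exposure of the buried region in a neutralization-relevant conformation, and even then the loop would remain a strong competitor.

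Peptide ELISAs should therefore show strong binding to the loop, weak or absent binding to membrane-proximal peptides, and background signals with preimmune sera. Pseudovirus neutralization should be negligible, because the loop is concealed in functional Env trimers and exposed mainly on nonfunctional forms such as gp41 stumps. The gp145 group may neutralize sensitive tier 1 strains through gp120 epitopes, but the particle group should show good binding with little or no neutralization.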